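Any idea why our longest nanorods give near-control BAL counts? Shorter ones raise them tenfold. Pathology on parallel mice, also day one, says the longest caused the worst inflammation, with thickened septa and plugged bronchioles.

Your BAL counts probably understate the inflammation. Lavage collects only free cells from airspaces it reaches, so the most damaging fibre can look mildest. Don't rank the longest rods as milder or apply a correction factor. Show both readouts and report the order as unresolved.

The mechanism is uncertain, but I would check these in order.

1. Obstruction is keeping cells in the lung, with plugged bronchioles diverting fluid into healthier regions. Compare recovered volumes across groups and section some lungs after lavage. Retained plugs with cells behind them would support this, even if fluid return was normal. Extra gentle washes may help, but more pressure will cause bleeding.

2. The cells are mainly interstitial or stuck around the rods. The thickened septa fit this, and Ly6G staining of your existing blocks will show where the neutrophils sit. PBS with about 0.5 mM EDTA helps release adherent cells, but won't recover interstitial ones.

3. Cells are recovered but lost from the count through clumping or lysis. Inspect unfiltered fluid for aggregates and cytospins for smudges, and count promptly from samples kept on ice.

Start with the recovery records and existing sections, scoring every lobe blind because lesions are patchy. Measure protein and LDH in any saved supernatant, including a rod-only interference control, but low values won't exclude damage, since these also depend on lavage. Next time, compare lengths on both BAL and same-day histology of unlavaged lungs, supported by flow cytometry of digested, perfused lung or tissue myeloperoxidase.

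Also check whether the plugs are mostly cells or mostly rods. If they are rod bundles, improve dispersion or lower the dose before attributing the injury to length.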